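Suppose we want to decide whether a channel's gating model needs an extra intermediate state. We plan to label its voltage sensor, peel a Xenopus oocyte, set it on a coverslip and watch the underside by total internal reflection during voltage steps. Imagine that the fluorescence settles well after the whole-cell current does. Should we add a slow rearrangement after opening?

Ask first where each signal comes from. The current comes mostly from membrane facing the bath. The light comes from membrane against the coverslip, and on bare glass that membrane clamps slowly. Fit both to the same command voltage, and you can turn a charging delay into a protein state.

So we change the surface. Cover clean glass for half an hour with polyethylenimine, molecular weight around 750,000, at about 8.6 milligrams per milliliter in saline. Rinse thoroughly, keep it wet and lower the peeled oocyte onto it. The underside now follows much faster, and we can still image it. Use steps of roughly 0.6 to 3 seconds near 14°C, and confirm that averaged single-molecule traces reproduce the macroscopic response.

Our model rests on timing, though, and the coating doesn't promise submillisecond control. Before fitting fast transitions, record the underside with the voltage dye di-8-ANEPPS and require charging several times faster than those transitions. Anything quicker belongs on a cut-open clamp.

We leave the extra state out until the lag survives in membrane we know is charged.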